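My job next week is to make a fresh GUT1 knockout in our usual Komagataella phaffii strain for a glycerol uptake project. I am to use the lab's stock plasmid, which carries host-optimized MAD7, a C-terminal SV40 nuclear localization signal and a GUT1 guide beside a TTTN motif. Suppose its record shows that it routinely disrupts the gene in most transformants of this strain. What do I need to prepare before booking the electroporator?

Seeing SV40 on MAD7 makes me pause. With human-codon or E. coli-codon MAD7 in this yeast, that signal gives far fewer GUT1 knockouts than the one from Set7. If I were putting either gene into an old Cas9 backbone, I would change the signal first.

This gene is host-optimized, though, and on the supposed record this exact plasmid already edits well in the same strain at the same target. There is no shortfall to repair. SV40 can be the better partner for a host-optimized gene, and moving to Set7 could leave me with few transformants and no disruption.

That leaves only the ordinary preparations. I need competent cells, selection plates, 100 ng of circular plasmid and buffered minimal plates with 1% glycerol. I will grow about 40 transformants in rich medium, stamp them, and look for poor growth after 48 hours at 28 °C. Then I will sequence several candidates to find a frameshift.

I am booking the electroporator and using the stock plasmid unchanged.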